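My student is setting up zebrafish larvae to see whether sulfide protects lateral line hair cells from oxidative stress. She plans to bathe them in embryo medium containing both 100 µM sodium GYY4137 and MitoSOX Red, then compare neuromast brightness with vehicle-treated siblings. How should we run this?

A quick reading could mistake lost probe for protection, because GYY4137 can quench MitoSOX. The evidence is slim and comes from worm plates, so test your medium without larvae, supplying superoxide with xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). Values below one, beyond replicate variation, indicate interference.

Pilot separate baths: treat without dye, wash three times, then stain both groups briefly in identical donor-free medium in darkness. Suspect probe failure if neuromasts are nearly black, and confirm any decrease independently.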